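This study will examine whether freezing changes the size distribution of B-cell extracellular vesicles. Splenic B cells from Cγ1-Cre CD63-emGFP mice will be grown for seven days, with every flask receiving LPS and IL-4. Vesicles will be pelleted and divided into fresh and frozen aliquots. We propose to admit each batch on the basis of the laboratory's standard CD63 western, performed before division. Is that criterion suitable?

Which tetraspanins appear in vesicle blots from these reporter cultures depends on the stimulus. CD63 and CD81 are unreliable after IL-4 alone, and such preparations call for CD9 beside a medium blank. Every flask in this study also receives LPS, a combination that gives strong bands for all three markers. CD63 is therefore suitable, however much of its signal the reporter supplies. We will run the standard non-reducing CD63 western with its usual controls, and admit positive batches to the freezing comparison.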